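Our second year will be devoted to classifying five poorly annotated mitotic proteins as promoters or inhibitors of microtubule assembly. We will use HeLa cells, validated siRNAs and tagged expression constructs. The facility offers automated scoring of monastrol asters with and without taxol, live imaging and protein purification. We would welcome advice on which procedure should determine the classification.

Review. Sorting into opposite classes requires a test on which they differ. If members of both can score positive, positives will be filed under whichever label convention favours.

The automated service carries that risk. Convention assigns taxol-rescued asymmetry to loss of an inhibitor, but depleting a promoter can also yield it, so your promoters could be misfiled. The mechanism is unknown and experience across labs is mixed, so verify each assignment.

Let the asters flag involvement in spindle dynamics, and classify by independent evidence. Measure spindle volume during recovery from an hour on ice, including time zero. Test each purified protein for promotion and inhibition of polymerisation. For stabilisation, polymerise 12 µM tubulin for an hour without taxol, with up to 5 µM protein, chill for 30 minutes, centrifuge cold, and compare the pelleted fraction with buffer controls. Leave a protein unclassified unless its cellular and biochemical results agree.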